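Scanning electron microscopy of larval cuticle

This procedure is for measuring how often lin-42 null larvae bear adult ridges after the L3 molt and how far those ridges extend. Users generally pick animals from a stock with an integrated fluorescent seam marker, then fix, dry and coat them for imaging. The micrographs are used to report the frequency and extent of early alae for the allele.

The stock you pick from can decide the result before fixation begins. In lin-42 nulls, scm::gfp almost eliminates early alae and mlt-10::gfp greatly reduces them. Higher resolution cannot recover ridges that were never made, so qualify each integrated multicopy reporter before booking the instrument.

1. Obtain the mutant without any reporter. It supplies the baseline. A fluorescent wild type cannot serve, because it has no early alae to suppress, and suppressed mutants can still have the normal 16 seam cells per side.

2. Hatch both mutant stocks onto food at low density. Starvation also weakens the phenotype. Plate more than four times the number needed, since roughly three quarters arrest young, and add extra for preparation losses.

3. Follow several larvae through their molts to confirm staging. Vulval invagination marks the L3 molt in nulls that keep growing.

4. Score the stocks side by side by DIC, which needs no label. Keep absent, partial and complete alae separate, because similar overall frequencies can conceal different coverage.

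5. Apply Fisher's exact test to the any-alae and complete-alae fractions. About 20 animals per stock reveal a collapse. Allow about 100 to estimate a fraction near 50% within ten points.

6. If the marker changes the scores, fix unmarked animals or qualify another marker. Try elt-5::his-24::mCherry first, as it largely preserves the phenotype. All three reporters are hypodermal, so expression pattern is no guide.

7. Confirm any apparent genetic suppression or rescue without the reporter. For weak rescue by a multicopy transgene, include a promoter-only array, since extra promoter copies might themselves contribute.

The evidence covers alae in one null allele, and the mechanism is untested. For other mutants or single-copy markers, run the same comparison before assuming either interference or safety.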